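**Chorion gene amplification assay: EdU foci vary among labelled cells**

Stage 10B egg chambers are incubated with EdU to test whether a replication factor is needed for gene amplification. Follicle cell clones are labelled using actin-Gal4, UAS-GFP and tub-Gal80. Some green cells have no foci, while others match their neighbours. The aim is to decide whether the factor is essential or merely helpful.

**Possible cause:** Green cells with foci may be non-mutant, disguising an absolute requirement. GFP can escape repression from stage 6, probably through excess Gal4. This observation is unquantified, so test stage-matched females without FLP.

**Remedy:** Scoring before stage 6 would miss amplification, so identify mutants by loss of ubiquitin-driven nuclear RFP instead. Separate ovarioles gently with needles, and pipette only fixed tissue.

**Verification:** Injured cells can look healthy yet lose both marker and staining. Confirm twin spots, and search for false clones in identically dissected ovaries incapable of recombination. Then recount the foci.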